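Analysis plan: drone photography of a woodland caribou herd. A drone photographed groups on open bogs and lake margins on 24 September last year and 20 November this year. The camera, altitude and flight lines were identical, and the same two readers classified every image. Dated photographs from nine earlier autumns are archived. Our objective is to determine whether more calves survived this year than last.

These data arise when animals gather where a camera can see them. Mothers may stay under cover longer than other cows, so the photographed calf:cow ratio can climb through autumn while calves are dying. Identical flights do not prevent this, and we will not treat November's figure as conservative.

From the archive we will fit ratio = intercept + b × day of year + c × year, separating periods of growth and decline and confirming that flight date and year are distinguishable. We will then standardize both surveys to a day within the archived range:

Adjusted ratio = observed ratio − b × (flight day − reference day).

We will repeat this at both confidence limits of b, significant or not, and include sampling error. Two months could add around 20 calves per 100 cows in a growing herd, or almost none in a declining one. Because those sizes are tentative and the explanation is untested, our own slope takes priority. If timing and sampling error could cover the difference, we will report that improved survival is not established.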